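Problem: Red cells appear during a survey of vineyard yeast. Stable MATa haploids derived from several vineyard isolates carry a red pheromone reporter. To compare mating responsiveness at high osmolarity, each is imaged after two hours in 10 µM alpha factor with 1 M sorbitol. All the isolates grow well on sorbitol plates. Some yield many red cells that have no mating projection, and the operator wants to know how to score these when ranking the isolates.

Likely cause: The cells may be dead. Growth on sorbitol does not predict survival in sorbitol plus pheromone, which can kill around a third of laboratory yeast in two hours. Dead cells can fluoresce red, so a fragile isolate could rank as highly responsive.

Check: For each isolate, run untreated, pheromone-only, osmolyte-only and combined samples. Stain with 0.01% methylene blue before treatment, at two hours and at any later endpoint. Count several hundred cells and divide blue cells by the total. Treat reporter-free parents identically to see whether red appears without a reporter.

Remedy: Use 0.75 M KCl, which typically kills several times fewer cells alongside pheromone. Mix log-phase culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Exclude dead cells independently of reporter signal, report the excluded fraction, and rank the survivors' responses.

Limit: The advantage of KCl may not carry over to vineyard strains. Repeat the counts with KCl for every isolate, and use the controls to choose which dose to lower if death remains high.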